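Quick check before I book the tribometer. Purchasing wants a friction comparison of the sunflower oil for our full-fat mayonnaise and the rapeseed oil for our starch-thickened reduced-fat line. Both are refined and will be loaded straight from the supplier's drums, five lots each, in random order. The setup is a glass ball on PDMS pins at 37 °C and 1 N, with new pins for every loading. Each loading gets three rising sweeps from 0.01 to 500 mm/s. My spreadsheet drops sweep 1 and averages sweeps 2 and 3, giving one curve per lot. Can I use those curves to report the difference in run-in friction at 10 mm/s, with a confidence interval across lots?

The oils are destined for different recipes, but neither starch nor egg will reach this contact, so I am comparing two neat oils. Besides triglycerides, each carries traces of free fatty acids, oxidation products and perhaps antifoam, which can affect boundary friction. Refining keeps the polar material low, and whatever remains is part of what purchasing buys. Any viscosity difference at 37 °C likewise belongs in the result.

The PDMS is not entirely passive, since it can absorb liquid and release uncured siloxane. Triglycerides swell it very little, though, and new pins give every loading the same short exposure. Differences between pin sets add scatter that the interval across lots will include. The glass ball could carry a film between loadings, but ordinary cleaning and random order leave little reason for that to favour either oil.

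The first sweep also does more than measure: it seats the pins, spreads the oil and conditions the surfaces. Dropping it would lose the initial transient, but I take run-in friction to mean friction once the contact has been run in, which is what sweeps 2 and 3 provide. Both approach 10 mm/s from below, after the contact has already reached full speed, and that point is well clear of start-up effects at the bottom of the range and oil throw at the top.

Finally, averaging gives one value per lot, so I am not counting repeat sweeps as independent samples. Five lots per oil may leave a small difference unresolved, but the interval will show that honestly.

Yes, book the tribometer and keep the spreadsheet as it is. Report the mean difference between the oils in friction after run-in at 10 mm/s, with a 95% Welch confidence interval from the five lot values per oil. I am confident the design supports that comparison.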